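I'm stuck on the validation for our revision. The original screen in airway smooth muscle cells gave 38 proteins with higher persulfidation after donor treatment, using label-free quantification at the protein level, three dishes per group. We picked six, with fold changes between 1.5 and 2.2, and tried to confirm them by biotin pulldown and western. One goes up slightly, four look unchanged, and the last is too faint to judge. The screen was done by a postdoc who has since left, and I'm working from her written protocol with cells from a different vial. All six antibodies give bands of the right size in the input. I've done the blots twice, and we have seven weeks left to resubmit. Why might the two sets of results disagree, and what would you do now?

Most likely the screen overestimated the effects, as top hits from three dishes often do, and westerns struggle to resolve what remains. Different cells, aged donor or unwritten handling steps could also contribute.

This week, reanalyze the raw data for false discovery rate, imputation and total protein changes, and ask the postdoc about passage and timing. Run vehicle, fresh donor, polysulfide-treated lysate and a DTT-pretreated control. If polysulfide gives no increase, fix the assay. If only the donor fails, suspect treatment or cells. A brief NaHS or Na₂S pulse, if used, may induce almost nothing, so the hits could be noise. This varies between labs, so check total persulfidation against polysulfide-treated cells.

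Book mass spectrometry now for targeted measurement of the strongest candidates in five or six independent cultures, normalized to input, aiming for data by week five. Report the blots too, and if nothing confirms, narrow the claim or request an extension early.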